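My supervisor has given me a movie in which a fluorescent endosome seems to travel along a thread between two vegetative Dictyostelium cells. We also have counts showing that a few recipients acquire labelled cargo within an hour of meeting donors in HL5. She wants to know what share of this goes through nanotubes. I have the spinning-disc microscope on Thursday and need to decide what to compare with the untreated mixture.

I need to order cytochalasin D and use it at 50 µM for the comparison dish. Borrowing latrunculin B from the mammalian bench would work against me, since 10 µM gives these amoebae something like 25 times their normal number of tubes. Microtubules may sustain them when F-actin is disrupted. Subtracting that dish could hide real transfer or push my answer negative.

Latrunculin still has a use, though. Natural tubes are so scarce that an empty field tells me little, and the drug will show whether my optics can pick them up. Thursday's dishes will therefore be vehicle, each drug separately and both together, all at the same DMSO concentration. After half an hour at 22 °C, I will scan them alive with the drugs left in. The basis for this approach is modest, so I want to see both cytochalasin dishes clear of tubes myself.

Then the share is (vehicle transfer − cytochalasin transfer) / vehicle transfer. I can only label it cytochalasin-sensitive, because feeding and locomotion may suffer too. More movies of crossings will have to establish the route.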